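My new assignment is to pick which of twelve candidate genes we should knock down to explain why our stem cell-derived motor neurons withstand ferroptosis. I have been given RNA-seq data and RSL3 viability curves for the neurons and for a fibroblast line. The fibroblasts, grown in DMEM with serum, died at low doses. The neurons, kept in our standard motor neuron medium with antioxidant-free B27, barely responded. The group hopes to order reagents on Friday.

Before ranking genes, I need to know whether there is any resistance to explain. Motor neuron recipes often include β-mercaptoethanol (BME), which can hide RSL3 killing even with antioxidant-free B27. Direct inhibition of GPX4 is no guarantee against a thiol additive, so I could be chasing a difference between media. Labs disagree about this protection, which means I must test it here.

If our recipe lists BME, I will run one differentiation with and without it, washing out the old medium and matching the drug diluent to each arm. Both get 24 hours of RSL3 in twofold steps from about 2 µM to below 1 nM. Provided the vehicle wells tolerate withdrawal, I will calculate 100 × (treated − blank) / (vehicle − blank) within each medium, compare EC50 values, and check rescue with 1 µM ferrostatin-1.

If the neurons die readily without BME, the premise of the knockdowns needs revisiting. If they still survive, the gene search has firmer footing. The order should wait for that answer.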